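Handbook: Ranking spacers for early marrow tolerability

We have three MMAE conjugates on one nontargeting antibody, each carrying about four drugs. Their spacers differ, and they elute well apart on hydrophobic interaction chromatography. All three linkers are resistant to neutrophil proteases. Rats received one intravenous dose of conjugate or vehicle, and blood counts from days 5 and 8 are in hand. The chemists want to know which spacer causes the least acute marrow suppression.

1. Confirm that a single dose suits the question. When linkers differ in susceptibility to neutrophil proteases, injury can emerge slowly, and comparing them takes four weekly doses with readings on days 22 to 29. Here every linker resists those enzymes and the question concerns acute injury, so the existing screen is appropriate.
2. Express each rat's reticulocyte and neutrophil counts as a percentage of the vehicle mean for the same day. Concurrent controls account for changes caused by growth and bleeding.
3. Rank the conjugates by depth of suppression, inspecting both days because a brief dip may be recovering by day 8. Treat differences within animal-to-animal scatter as ties.
4. Compare that order with chromatographic retention. Early marrow injury appears largely to follow hydrophobicity and nonspecific uptake, so the most hydrophilic conjugate will probably be the mildest. If the orders disagree, check plasma binding and clearance.
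5. Report the preferred spacer from the counts you have, describing the result as acute tolerability. This ranking needs no further dosing.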